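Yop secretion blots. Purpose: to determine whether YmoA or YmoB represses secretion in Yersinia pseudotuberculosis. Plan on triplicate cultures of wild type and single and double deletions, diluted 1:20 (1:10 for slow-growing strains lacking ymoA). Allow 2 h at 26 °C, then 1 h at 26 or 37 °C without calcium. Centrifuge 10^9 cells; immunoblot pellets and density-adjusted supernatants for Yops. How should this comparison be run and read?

I first ask whether Yops in a supernatant must have been secreted. Strains lacking ymoA grow poorly, so they might leak. But for lysis to mimic substantial secretion, a comparable fraction of the cells would have to break, releasing cytoplasmic proteins too. That seems unlikely in growing cultures over three hours, and probing both fractions for a cytoplasmic protein such as GroEL would reveal it.

The different inocula concern me less, since they compensate for slow growth and loading is adjusted for density. I would just confirm similar harvest densities and retention of the virulence plasmid, whose loss would mimic failed secretion.

I would run the comparison as planned, with identical calcium depletion, filtered supernatants and equal cell equivalents on unsaturated blots. Wild type should secrete at 37 °C and barely at 26 °C. More supernatant Yop in a deletion, without the cytoplasmic marker, indicates repression by the missing protein, most likely YmoA. A rise in pellets too suggests increased production, while a higher secreted fraction suggests increased export. I would judge YmoB by comparing its deletion with wild type and the double deletion with the ymoA single, then confirm any effect by complementation.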